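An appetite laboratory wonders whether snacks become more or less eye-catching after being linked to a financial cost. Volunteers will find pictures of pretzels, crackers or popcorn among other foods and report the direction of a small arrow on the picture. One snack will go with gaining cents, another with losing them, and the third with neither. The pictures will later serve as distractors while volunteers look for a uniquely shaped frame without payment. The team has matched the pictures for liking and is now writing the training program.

**1. How should the program award and deduct money?**

It should make finding the costly snack worse than missing it. The relevant quantity is I = mean payoff for a hit − mean payoff for a miss. An obvious rule, such as deducting 3¢ for hits and 9¢ for misses, gives I = +6¢ and encourages looking for that food.

Instead, no error or expired trial should change the balance for any snack. Hits on the costly snack lose 10¢ with 80% probability and otherwise win 10¢, giving I = −6¢. Hits on the gain snack have the opposite probabilities, and neutral hits pay zero. Rotate snacks through these roles, and disclose only that money is at stake in both directions. Reasonable starting settings are a $10 endowment, 600 trials and an 800 ms response window.

**2. Will volunteers still get enough experience with the costly snack?**

Probably. With color targets, people largely go on responding, and accuracy falls only modestly. Foods may be easier to recognize and avoid, so pilot the window and examine hits and timeouts per snack over successive blocks.

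Remove the remaining shortfall by selecting, before every trial, the snack with the smallest hit total, resolving ties at random. The costly snack will probably appear more often, but totals will never be more than one apart.

**3. What would justify saying that the cost added no distraction?**

Test all three snacks and displays without any. The neutral snack supplies the baseline because previous searching can itself create distraction. The gain snack should slow responses relative to both neutral and costly snacks, while a Bayes factor should favor no costly-versus-neutral difference. Small effects make a generous sample necessary.

Also ask volunteers why they gained or lost, and code references to snack identity as awareness. Knowingly passing up a snack predicts capture by it, chiefly in aware volunteers, so test awareness by distractor type. If neither appears, that strategy becomes less likely, though it remains possible. The team still could not say whether the snack was actively suppressed.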